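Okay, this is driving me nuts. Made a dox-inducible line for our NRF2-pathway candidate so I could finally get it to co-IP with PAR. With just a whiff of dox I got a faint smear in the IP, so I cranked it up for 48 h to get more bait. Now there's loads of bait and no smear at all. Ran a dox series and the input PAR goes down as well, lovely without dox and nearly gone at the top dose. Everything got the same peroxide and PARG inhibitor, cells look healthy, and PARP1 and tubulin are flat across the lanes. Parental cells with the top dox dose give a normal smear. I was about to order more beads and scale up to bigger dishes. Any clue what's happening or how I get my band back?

Your candidate seems to be suppressing the PAR you're trying to catch, so hold off on the beads and bigger dishes. Input PAR falls with induction, and the parental control clears dox itself. PARG inhibitor can't preserve polymer that was never made. My best bet is that 48 h of overexpression has switched on NRF2's antioxidant programme, so the cells destroy the peroxide before it breaks much DNA. Less likely, the protein lowers NAD+, inhibits PARP1 or removes PAR by a route your PARG inhibitor misses.

To get your band back, supply the PAR yourself. Load streptavidin beads with biotin-PAR (50 µL of 10 µM), quench with free biotin and wash. Rotate 5 µL of beads with 2 mg of induced, peroxide-free extract for 2 h at 4°C, wash and blot for your tag. Include biotin-only beads, tag alone and a known PAR binder. Alternatively, mix immobilised bait with lysate from peroxide-treated parental cells, using tag-only beads as the control. Both only show association in vitro.

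For the co-IP, try low and intermediate dox for 4, 8 and 16 h, and pick the most bait that leaves input PAR intact. Keep cell density matched, and always lyse cold with both PARP and PARG inhibitors.

To find the cause, compare uninduced and fully induced cells given peroxide or MMS (try 1 to 2 mM for 30 to 60 minutes), and blot for PAR and NQO1. If NQO1 rises and MMS restores PAR, that favours peroxide scavenging, and you can simply use MMS for the IP. If both treatments fail, measure NAD+, then test a catalytic mutant if your protein is an enzyme. Keep that dox series, because the suppression could be a finding in itself.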